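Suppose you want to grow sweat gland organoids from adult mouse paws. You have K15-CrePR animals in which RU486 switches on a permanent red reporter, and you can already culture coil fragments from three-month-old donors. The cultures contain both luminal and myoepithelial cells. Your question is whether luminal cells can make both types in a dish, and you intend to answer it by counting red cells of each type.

The decision that matters most comes months before you plate anything. If you dose the adult donors, even for just two days, you mark myoepithelial cells along with luminal ones. Each lineage could simply reproduce itself, and you would see red in both. That happens because the K15 promoter apparently widens its reach as the gland matures.

So give RU486 daily on postnatal days five through nine, when labeling is selective for luminal cells, and then let your donors grow up untreated.

On day twenty-two, stain paws from littermates for K8 and smooth muscle actin. In confocal stacks, divide red myoepithelial cells by all red coil cells. You want almost zero, with far more luminal label than vehicle gives. Later, culture glands from separately housed vehicle donors as well. Only red myoepithelium beyond what leak and outgrowth of stray cells could supply suggests a change of fate.

Labs do not all get the same result here, so check for yourselves by comparing pup and adult induction with one reporter. And don't assume these dates suit another tissue or driver.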